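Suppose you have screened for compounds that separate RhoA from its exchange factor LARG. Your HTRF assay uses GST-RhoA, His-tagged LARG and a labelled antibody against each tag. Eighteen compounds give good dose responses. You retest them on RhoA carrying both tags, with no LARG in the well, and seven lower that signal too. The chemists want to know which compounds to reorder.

Reorder those seven with the rest, and run them against His-tagged GST, matching the dual-tagged control's concentration, antibodies and buffer. Why bother, when LARG was absent? Because RhoA was still present, and real binders can lower that signal. They might alter how molecules associate in GST dimers, although that explanation is unproven. If a compound inhibits the tags alone at about its screening potency, reject it. If that curve stays flat, measure binding to GST-free RhoA by thermophoresis or SPR. You need that measurement because evidence for this pattern is thin, and aggregation could mimic it.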